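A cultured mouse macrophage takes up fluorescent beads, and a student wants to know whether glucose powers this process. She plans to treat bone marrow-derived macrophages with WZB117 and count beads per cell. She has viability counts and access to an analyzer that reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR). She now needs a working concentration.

Cells given glutamine without glucose still respire. Call their baseline OCR B, and their OCR after 25 minutes of drug A. The ratio A/B cancels cell number, and dividing by vehicle cancels drift:

Retained respiration = (A/B)drug / (A/B)vehicle.

With no glucose to import, a pure transport blocker should give 1. Anything clearly lower implies another action. Take A before adding glucose, which itself lowers OCR.

Adding glucose to 1 g/L then raises acidification by ΔECAR. Reversal by 4.5 g/L 2-deoxyglucose identifies this rise as glycolytic. The fraction lost is therefore:

Glycolytic inhibition = 1 − ΔECAR(drug)/ΔECAR(vehicle).

Neither quantity follows from viability, and they need not move together. In activated human CD4+ T cells, WZB117 can reduce respiration from 1 µM, while complete glycolytic inhibition requires roughly 100 µM. Reports conflict, and macrophages need their own curves.

Evaluate both expressions across 1–100 µM, rechecking under bead assay conditions. A usable dose brings inhibition near 1 while respiration and viability remain within vehicle scatter. These conditions may have no common solution, and then galactose substitution or glucose withdrawal with add-back must answer the question.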